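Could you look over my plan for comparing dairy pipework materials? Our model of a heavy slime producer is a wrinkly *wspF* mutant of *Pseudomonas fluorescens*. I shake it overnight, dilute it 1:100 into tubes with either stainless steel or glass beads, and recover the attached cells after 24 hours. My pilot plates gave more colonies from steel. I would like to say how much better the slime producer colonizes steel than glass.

A ratio of total counts would credit the slime producer with colonies that may have lost its phenotype. One shaken night and a day on beads can leave a sizeable smooth minority, even among attached cells, probably because mutations that cut matrix costs spread. If that minority differs between materials, your ratio is distorted.

Grow at least three cultures from individual wrinkly colonies, without further passages. Disperse each, plate a sample, and divide it between steel and glass. Score wrinkly and smooth colonies on both the starting plates and the harvest plates, against the ancestor at the same age.

For each type, colony-forming units per bead equal colonies × dilution factor × recovery volume / plated volume. Give steel-to-glass ratios for wrinkly and total counts, alongside the smooth fractions before and after attachment. Check dispersal microscopically, because clumping undercounts wrinkly cells.

Around a third smooth would be unsurprising, although that estimate is thinly supported and may not transfer to your surfaces. Even the wrinkly ratio describes a mixture, since the types may compete or attach together.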